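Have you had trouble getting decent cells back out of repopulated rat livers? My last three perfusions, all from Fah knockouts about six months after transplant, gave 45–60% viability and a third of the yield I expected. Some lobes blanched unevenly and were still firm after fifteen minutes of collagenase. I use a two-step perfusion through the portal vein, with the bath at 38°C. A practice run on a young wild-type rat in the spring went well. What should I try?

My best bet is underdigestion of fibrotic, nodular livers. Repeated NTBC withdrawal can leave scarring that diverts flow, so some regions stay firm while others overdigest. However, your good run was months ago, so the collagenase or rig could also have changed.

Watch the first minute, since uneven blanching before enzyme arrives means a flow problem. Keep the cannula tip below the portal bifurcation, heparinise, use a bubble trap and cut the vena cava as soon as flow starts. Try 20 to 30 mL/min for these larger rats, briefly occluding the outflow every minute or so to fill all lobes. If portal flow stays patchy, perfuse retrogradely through the vena cava.

If lobes clear but stay firm, give a full ten minutes of EGTA buffer, flush it out, and try 1.5 times your usual collagenase concentration with 3 to 5 mM calcium. Stop when the tissue softens, because prolonged digestion kills the cells already released. Measure temperature at the cannula too, as a 38°C bath can deliver buffer several degrees below the 37°C you need.

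Before using another transplanted animal, perfuse an age-matched wild-type rat with your current reagents. A poor result points to the enzyme, rig or settings for older rats, so correct temperature and flow and try fresh collagenase. A good result implicates the repopulated livers, and Sirius red on any saved tissue will show whether they are fibrotic. If so, shorten the withdrawals or harvest earlier in future cohorts.

At the next harvest, process soft and firm lobes separately so that the bad ones do not spoil the good, and exclude obvious tumours. Mince the firm pieces and give them another 10 to 15 minutes in fresh collagenase. Wash cold at 50 g, then use 35 to 45% isotonic Percoll, which often brings viability above 80% at some cost in yield. Check the FAH-positive fraction afterwards, since donor nodules and host tissue may release cells unequally.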